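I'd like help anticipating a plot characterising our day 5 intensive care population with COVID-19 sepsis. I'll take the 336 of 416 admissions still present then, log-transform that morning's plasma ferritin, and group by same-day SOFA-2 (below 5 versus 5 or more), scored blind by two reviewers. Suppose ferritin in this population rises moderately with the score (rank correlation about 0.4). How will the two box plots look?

The separation between the boxes can be estimated from the correlation. If log ferritin is approximately normal and the groups are not very unequal, a rank correlation of 0.4 corresponds to a gap of roughly 0.7 within-group standard deviations. Each box spans about 1.35 standard deviations, so the medians should differ by about half a box height. Taking logarithms preserves the ranks while pulling in the long upper tail.

The 80 patients who died or left could have included many with high starting ferritin. That would matter for a claim about all admissions, but this plot describes those present on day 5, and the assumed correlation already refers to them. Their absence therefore does not distort the intended picture.

Ferritin assays were developed mainly to assess iron stores in serum, and they rely on a compatible matrix and a concentration within the working range. Plasma is accepted on common platforms, and any small matrix bias would shift both groups alike. Concentration is the larger difference, since COVID-19 sepsis can push ferritin beyond typical undiluted limits of roughly 1,500 to 2,000 µg/L. Laboratories routinely dilute and repeat such samples. If results were capped instead, the upper whiskers would be clipped, but a quarter of a group would have to exceed the limit to alter its box, and half to alter its median.

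The plot should show two substantially overlapping boxes, with the group scoring 5 or more visibly higher and its median near the upper quartile of the group scoring below 5. Assuming a spread of about 0.4 log10 units, the median gap would be roughly 0.25 to 0.3 log10 units, or a little under twofold. The whiskers will share most of their range, with some high values among milder patients and some low values among sicker ones.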